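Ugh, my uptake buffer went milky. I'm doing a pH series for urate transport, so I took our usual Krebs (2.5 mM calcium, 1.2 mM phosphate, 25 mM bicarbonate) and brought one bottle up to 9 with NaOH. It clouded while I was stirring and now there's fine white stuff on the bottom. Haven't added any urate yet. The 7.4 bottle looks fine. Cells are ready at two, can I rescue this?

Remake it, which should only take half an hour. The solid is almost certainly calcium carbonate and calcium phosphate, which precipitate at pH 9. Filtering leaves you with unknown calcium, and acid only clears it by undoing your pH.

Leave out bicarbonate and phosphate, and use 140 mM NaCl, 5 mM KCl, 1 mM CaCl2, 1 mM MgCl2, 5 mM glucose and 20 mM buffer. Choose MES for pH 5.5 to 6.5, HEPES for 7 to 8, and TAPS for 8.5 to 9. Tris will do for the top end today if that's what you have. Use this base for the whole series, including 7.4, so bicarbonate isn't a second variable, and keep a few wells in ordinary Krebs for comparison.

Set the pH at assay temperature, add calcium last, and recheck after adding urate, especially from an NaOH stock. Warm 10 mL of the pH 9 buffer for 15 minutes and inspect it against something dark before adding label. If it hazes, omit calcium throughout the series, which is usually fine for a few minutes of uptake if you wash gently.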